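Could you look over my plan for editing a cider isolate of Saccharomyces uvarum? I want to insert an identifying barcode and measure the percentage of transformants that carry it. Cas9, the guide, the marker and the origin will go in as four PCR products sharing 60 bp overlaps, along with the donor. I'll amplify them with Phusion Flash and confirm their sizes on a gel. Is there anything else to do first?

Transformants can grow with only the marker and origin assembled. In S. cerevisiae BY4741, omissions limit editing more than mutations, and Phusion Flash-made Cas9 assembles poorly, which justifies checking in your species.

Purify and dilute each fragment, then re-amplify it with roughly 20-base primers matching its very tips. Your tailed primers would amplify it even without overlaps. Include an assembled plasmid, which must amplify, and water, which must not.

If everything passes, transform. If a fragment fails, first try remaking all four with PrimeSTAR GXL, despite its lower fidelity, and retest.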